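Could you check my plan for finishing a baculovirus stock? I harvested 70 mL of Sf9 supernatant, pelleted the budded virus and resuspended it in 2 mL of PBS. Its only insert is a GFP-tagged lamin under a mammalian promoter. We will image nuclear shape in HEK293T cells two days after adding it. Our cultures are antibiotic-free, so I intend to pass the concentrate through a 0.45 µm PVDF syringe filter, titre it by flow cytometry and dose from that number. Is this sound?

The green signal in your experiment arises when a virion delivers its genome and the recipient cell makes tagged lamin from that DNA. Counting green cells therefore measures the very activity you need.

Filtering a concentrate becomes a problem when the virus must carry ready-made soluble protein from the insect cells, held between its nucleocapsid and envelope. Delivery of that protein can fall severely while the titre hardly moves. Your only insert is expressed from a mammalian promoter, so you depend solely on DNA delivery, which tolerates filtration. Go ahead as planned.

1. Filter the concentrate into a sterile tube, aliquot it and culture a sample, since a 0.45 µm membrane does not guarantee sterility.
2. Add serial dilutions to a known number of HEK293T cells and spin at 600 × g for 30 minutes.
3. Count GFP-positive cells at 24 hours.
4. Calculate transducing units per mL as 0.1 times the cell number, divided by the stock volume in mL that gives 10% positive cells.

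Use that titre to set your imaging dose.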